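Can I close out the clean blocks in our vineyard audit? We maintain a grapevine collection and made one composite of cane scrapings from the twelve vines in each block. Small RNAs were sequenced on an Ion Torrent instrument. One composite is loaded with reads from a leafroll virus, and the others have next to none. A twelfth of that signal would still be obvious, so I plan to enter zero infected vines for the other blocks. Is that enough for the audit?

**Best answer:** No. Dividing by twelve assumes that infected vines all make similar amounts of viral small RNA. The amount depends on virus abundance and on how actively the vine silences it, whichever sequencer you use. A deep library can look blank with most or all of its plants infected, so your loaded composite sets no detection limit for the others.

Run RT-PCR on every composite, for each virus found in any library or known locally. Check the primers against your contigs first, and include positive and negative controls. Sequence the bands, since host products can be the right size, and re-extract any surprising positive.

Wherever a composite amplifies, test its twelve vines separately, even if it had no viral reads. Resample if you kept no individual extracts. Report positive vines divided by vines tested, with a binomial interval.

Evidence on how often sequencing misses infections is thin, and comparing your two assays will show how it performs in your vines. Until then, enter "not detected by small RNA sequencing; number infected undetermined."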